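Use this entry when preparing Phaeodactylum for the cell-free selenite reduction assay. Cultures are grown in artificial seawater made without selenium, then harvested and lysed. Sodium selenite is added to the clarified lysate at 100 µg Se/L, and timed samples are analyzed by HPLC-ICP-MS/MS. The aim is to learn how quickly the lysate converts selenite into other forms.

1. Centrifuge the culture at 4 °C, because cold helps preserve enzyme activity.
2. Wash the pellet in ordinary cold isotonic saline to remove medium. Cells grown in selenite need phosphate washes, since surface-bound selenite can pass for intracellular selenium. Here selenite is introduced only after lysis, so the harvested cells carry none and saline is sufficient.
3. Spin again, drain, lyse and clarify, keeping everything cold to protect the enzymes.
4. Add selenite and sample immediately, because later readings are compared with this starting value.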